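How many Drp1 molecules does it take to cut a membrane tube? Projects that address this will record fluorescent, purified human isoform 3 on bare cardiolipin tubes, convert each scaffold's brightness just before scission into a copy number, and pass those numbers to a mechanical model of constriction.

1. Avoid Alexa 488 maleimide on native cysteines. It practically erases lipid-stimulated GTPase activity, so you would count defective subunits.
2. Start with C-terminal mEGFP, expecting some impairment, as with GFP at either end. N-terminal mEGFP or BODIPY-FL iodoacetamide may also serve.
3. Confirm that your probe binds tubes and hydrolyzes GTP faster with cardiolipin liposomes, because outcomes vary by lab. Test it alone, since unlabeled Drp1 can mask defects.
4. Image the passing fusion 1:1 with unlabeled protein. Double the calibrated count, assuming equal incorporation, and model it as that mixture's copy number.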